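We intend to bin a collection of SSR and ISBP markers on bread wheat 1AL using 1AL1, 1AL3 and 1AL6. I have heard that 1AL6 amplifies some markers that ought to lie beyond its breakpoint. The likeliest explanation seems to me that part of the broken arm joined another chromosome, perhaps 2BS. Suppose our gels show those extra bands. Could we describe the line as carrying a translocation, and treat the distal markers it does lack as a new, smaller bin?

No. You can state that 1AL6 retains some markers from the 0.61–1.00 bin despite its nominal breakpoint of 0.56. Neither a translocation nor a contiguous smaller bin is established, and the way the bands arise shows why.

1. Let a marker lie at fraction x along the arm, and let a line break at b. With a simple terminal deletion, the marker survives when x is less than b.

2. PCR samples the whole genome. Inferring that x is less than b from a band therefore requires both that b is correct and that nothing beyond b survives elsewhere.

3. If both conditions hold, losses must nest. Since 0.56 is less than 0.61, every marker missing from 1AL3 must be missing from 1AL6.

4. The real relationship is reversed. 1AL6 keeps markers from both proximal bins and loses only part of the distal one, so at least one assumption fails.

5. A fragment on another chromosome would give those bands. So would a smaller deletion, through a mismeasured breakpoint or mislabelled seed. Band presence cannot separate these possibilities or identify a recipient such as 2BS.

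6. A sub-bin would require the missing markers to be neighbours. The few with syntenic positions are widely scattered, although that order is only inferred for wheat, so you have no basis for drawing one.

The working method follows. Test nesting in your own seed with about 10 linkage-mapped 1AL markers, mostly distal, on all three lines. Include euploid wheat, a line lacking 1AL and a DNA quality control.

Next, apply step 1 using only 1AL1 (0.17) and 1AL3 (0.61). An arm-specific marker found in both lies below 0.17, one found only in 1AL3 lies between 0.17 and 0.61, and one found in neither lies beyond 0.61. Compare the results with linkage or Brachypodium-based order, expecting broad rather than perfect agreement.

Mention translocation as one possible explanation, report the 1AL6 scores as supplementary, and publish the three-bin map.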